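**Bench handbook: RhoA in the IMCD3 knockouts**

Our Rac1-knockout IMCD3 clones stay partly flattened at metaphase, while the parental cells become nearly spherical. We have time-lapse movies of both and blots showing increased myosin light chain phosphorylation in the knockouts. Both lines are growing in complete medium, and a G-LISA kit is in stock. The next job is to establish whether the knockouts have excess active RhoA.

A quick assay of growing cultures could wrongly clear RhoA. Rac1 loss can raise its activity specifically in G2, and cells in other phases dilute that signal.

1. Seed three subconfluent dishes per genotype, matching serum and final density, because both influence RhoA.
2. Give one vehicle as the asynchronous reference.
3. Hold another at G1/S to test phase specificity. Use 2 mM thymidine for 16–18 hours, release for 8–9 hours, and block again.
4. Hold the third in G2, the decisive condition, with about 9 µM RO-3306 for 16–20 hours. Pilot both blocks by DNA content to ensure comparable enrichment without death.
5. Finish all dishes together and lyse on ice as the blocks end. Released knockouts may reach mitosis first, so waiting compares different phases.
6. Equalize protein and compare genotypes within each condition in at least three independent experiments. Blot total RhoA and phosphorylated and total myosin light chain to interpret any difference.
7. Verify high cyclin B1 and low phospho-histone H3 in G2 samples to exclude mitotic entry.
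8. Test whether Y-27632 restores rounding in unsynchronized cells, since arrest itself can alter signaling.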